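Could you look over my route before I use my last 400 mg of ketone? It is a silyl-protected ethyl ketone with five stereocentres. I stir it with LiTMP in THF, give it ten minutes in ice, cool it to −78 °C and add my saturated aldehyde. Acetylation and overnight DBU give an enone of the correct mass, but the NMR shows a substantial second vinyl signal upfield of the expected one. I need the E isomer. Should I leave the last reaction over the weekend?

Mixtures like yours can originate while the enolate is forming. Above −30 °C, complex ethyl ketones can give adducts that go on to roughly 3:1 E/Z. Warming may change the blend of aldol diastereomers, each eliminating with its own selectivity, although that explanation is unproven. I would therefore remove the ice bath before spending material on longer DBU treatment.

Take about 20 mg in THF at 0.05 M. Add 2 equivalents of LiTMP at −78 °C and wait 30 minutes. With a probe in the solution, allow 20 minutes at −50 °C and go no warmer. Recool to −78 °C, add 1.5 equivalents of aldehyde, and quench with bicarbonate 2 hours later. Combine all the adducts after chromatography, then acetylate and eliminate exactly as before.

Judge the change only at the enone stage. Integrate the crude vinyl signals, expecting E near δ 6.6, and confirm it by an NOE between the α-methyl and γ-protons. If the upfield signal has largely gone, commit the rest. Your existing mixture will probably need an isomer separation.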